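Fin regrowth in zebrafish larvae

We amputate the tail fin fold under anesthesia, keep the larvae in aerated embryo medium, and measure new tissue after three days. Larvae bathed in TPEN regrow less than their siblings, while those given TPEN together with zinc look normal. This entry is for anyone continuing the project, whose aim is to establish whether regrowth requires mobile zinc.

Normal regrowth with added zinc leaves the metal unidentified. In aerated water, TPEN can also pull Cu(I) from tight binding sites and trap it as Cu(II). Filling TPEN with zinc stops both kinds of removal.

1. Pilot survival over the full exposure, starting TPEN below 1 µM. Titrate PSP-2, a cell-permeant Cu(I)-selective chelator, and its copper complex too, since cell culture doses may not suit larvae.
2. Divide one clutch among vehicle, TPEN, PSP-2 and PSP-2 preloaded with equimolar Cu(I). This is the essential step, because it tests copper directly.
3. Measure metals in pooled larvae by inductively coupled plasma mass spectrometry. A negative PSP-2 result means little unless copper fell.
4. Compare regrowth. Inhibition by PSP-2 that disappears with copper loading implicates copper, so TPEN's effect cannot be assigned to zinc. Inhibition by the loaded complex suggests an action unrelated to metal removal.
5. If only TPEN inhibits despite copper depletion by PSP-2, pursue zinc imaging or transporter manipulation, because manganese and iron remain candidates.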